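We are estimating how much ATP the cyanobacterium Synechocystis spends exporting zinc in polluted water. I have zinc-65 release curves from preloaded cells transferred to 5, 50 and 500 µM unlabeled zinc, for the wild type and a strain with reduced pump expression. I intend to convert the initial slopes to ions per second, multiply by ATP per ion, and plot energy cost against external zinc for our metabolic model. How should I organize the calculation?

A quick conversion could show export becoming cheaper in the most polluted water, even if the pumps are working as hard as ever. Tracer flux equals total flux times the labeled fraction of the exportable pool. Incoming zinc shrinks that fraction and, near the inhibitory level, may also impair the cells. Label release can thus drop by a third or more across a tenfold rise in dose without revealing what happened to ATP use.

Work through these stages in order.

1. Place your three concentrations against each strain's own growth IC50. The weakened strain could be much more sensitive. Add a condition near a tenth of each IC50, with unlabeled zinc still far above tracer.

2. Obtain total zinc by ICP-MS on both sides of every chase. Loading companion cultures with an enriched stable isotope lets you follow label and total together. This is the measurement your calculation most needs.

3. Describe each curve with C(t) = C0 × exp(−kt). The initial label flux is k × C0, which is inflated if C0 overshoots the measured load. Inspect k and retained fractions against unchased cells too.

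4. Evaluate continued label entry as (Km + L)/(Km + L + U) of the unchased uptake, where L is external tracer, U is unlabeled zinc and Km is the uptake constant. If appreciable, your slopes are net rates. Compare them with a parallel 100 µM EDTA chase, which adds no zinc.

5. Mark doses with slowed release and steeply increased zinc as overloaded, and keep them out of the cost curve. At lower doses, divide label flux by the labeled fraction before converting to ATP. Give a range, since whole-cell labeling only approximates that of the exportable pool.

The slowdown has little documentation beyond one bacterial species, so look for it in your series rather than assuming it. Surface-bound zinc may also contribute to your totals. Where overload appears, state that these curves leave the energy cost undetermined.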